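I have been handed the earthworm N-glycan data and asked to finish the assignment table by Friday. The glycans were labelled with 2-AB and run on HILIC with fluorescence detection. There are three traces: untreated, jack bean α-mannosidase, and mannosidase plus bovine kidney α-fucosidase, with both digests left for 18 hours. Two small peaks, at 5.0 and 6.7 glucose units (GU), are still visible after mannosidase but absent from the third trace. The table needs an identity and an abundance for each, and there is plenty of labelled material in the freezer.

I could write "fucosylated" beside both, but that assumes the fucosidase does only one thing. Kidney preparations can contain up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc shields its arm from mannosidase, and 18 hours may be enough for that trace activity to remove it. Mannosidase would then trim the glycan to Man1GlcNAc2, near 2.6 GU, without any fucose being involved. I need a glucosaminidase digest and masses above all, so this is my order of work.

1. I will read the enzyme certificates and add the substrates of any side activities to my candidates, including hybrid and truncated complex glycans.
2. I will treat separate aliquots with glucosaminidase, mannosidase and fucosidase, leaving a fourth untreated. A peak that responds to glucosaminidase and at least partly resists mannosidase has terminal GlcNAc, though it could carry fucose too.
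3. I will follow the products. If these are Man3GlcNAc2 and Man5GlcNAc2 with one extra GlcNAc each, uncapping should move them to about 4.3 and 6.2 GU. Losing core fucose also costs about 0.5 GU, so shift size cannot decide the matter.
4. I will get compositions by mass spectrometry, where fucose adds 146.06 Da and GlcNAc adds 203.08 Da. If the mass shows fucose, I will accept it and only then think about linkage.
5. Contamination is a likely explanation for such losses, but it is unproven and lots vary. I will therefore incubate our lot with a fucose-free, GlcNAc-terminated standard at the same substrate amount, dose and time. If GlcNAc comes off, I will repeat with recombinant fucosidase or a shorter digest that still cleaves a fucosylated standard.

For now, both rows will read "mannosidase-resistant, possibly GlcNAc-terminated; fucosylation not established; loss may reflect contaminating glucosaminidase." They stay out of the fucose total. Their abundances will come from the untreated trace, because mannosidase alone can remove much of such a peak.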